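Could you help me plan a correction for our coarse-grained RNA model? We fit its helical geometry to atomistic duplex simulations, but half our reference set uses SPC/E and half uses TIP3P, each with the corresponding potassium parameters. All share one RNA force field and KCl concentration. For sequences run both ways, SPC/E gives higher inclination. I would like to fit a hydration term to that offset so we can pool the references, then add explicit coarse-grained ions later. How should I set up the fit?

Find out what the offset represents before fitting it. Your references differ in ion parameters as well as water. The potassium commonly used with SPC/E accumulates more in the major groove and at phosphates, even at equal KCl concentration, and is probably the main source of the extra inclination. A hydration term would absorb that effect, and your explicit ions could later count it again.

1. Choose a duplex you have run both ways and add the two crossed systems, SPC/E with TIP3P ions and TIP3P with SPC/E ions. These are the decisive controls, but keep them out of your reference set.

2. Use identical box sizes and ion numbers in all four. Excess salt alone can shift inclination by roughly a degree, which is enough to confuse your fit.

3. Run replicates, starting at about a microsecond each, and measure their spread. Average inclination with two pairs omitted at both ends. Avoid fitting end-to-end distance, which responds to fraying.

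4. Let S denote SPC/E and T denote TIP3P, with water listed first. Calculate the ion effect as [I(S,S) − I(S,T) + I(T,S) − I(T,T)]/2. The water effect is I(S,S) − I(T,T) minus that value. If the ion swap acts differently in the two waters beyond noise, there is an interaction, and independent additive corrections will not capture it.

5. Count K⁺ by distance to the closest RNA atom, placing shell boundaries at the distribution's minima, around 3.5 and 6.3 Å. Confirm that contact counts and inclination both track the ion set.

6. Assign only the water effect to your solvent term, and keep the ion effect and counts for developing the ion model.

Repeat this on several sequences before pooling, because support for ion dominance is slim and should not be assumed for magnesium or folded RNA. You will also need experimental data to decide which geometry to aim for.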